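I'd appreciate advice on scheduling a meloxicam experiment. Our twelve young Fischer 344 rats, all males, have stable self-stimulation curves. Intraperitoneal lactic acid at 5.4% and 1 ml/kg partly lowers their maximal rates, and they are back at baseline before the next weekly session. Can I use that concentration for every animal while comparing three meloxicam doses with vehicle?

Yes. A common concentration becomes risky when both sexes are included, since Fischer 344 females may need only a third as much and can remain depressed for two weeks or more after 5.4%. That evidence is slim and other labs' results vary, so check with a pilot if you ever add females. Your rats are all males, with a partial effect that resolves. Go ahead with 5.4% throughout, counterbalance the four treatments, and keep confirming baseline before tests. Compare changes in maximal rate and half-maximal frequency within animals, and report the concentration.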